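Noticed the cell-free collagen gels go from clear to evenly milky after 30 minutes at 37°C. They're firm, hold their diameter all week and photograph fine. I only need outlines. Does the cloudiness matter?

No, the cloudiness is normal. As neutralised collagen warms to 37°C, it assembles into fibrils that scatter light, so an even milky appearance means the gel has set. Firm gels that hold their diameter all week are just what you want from cell-free controls, and since the outlines photograph well, you can carry on as you are.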